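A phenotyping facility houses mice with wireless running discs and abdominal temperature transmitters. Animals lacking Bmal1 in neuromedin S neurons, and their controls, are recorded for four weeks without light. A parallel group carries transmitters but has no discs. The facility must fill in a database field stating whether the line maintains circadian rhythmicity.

Each channel records the clock through a different output:

signal(t) = baseline + coupling(t) × clock(t) + noise.

A rhythm can vanish because either factor weakens, so arrhythmic running cannot establish a stopped clock. Nor must running be the most sensitive channel. With Bmal1 missing from neuromedin S or AVP neurons, wheel rhythms tend to fade over a few weeks, although weak home-cage rhythms usually persist. Allow for the same with discs.

Because both factors can change with time, averaging the month may certify a rhythm that has already ended. Apply chi-square periodograms to each animal's opening and closing ten days, channel by channel. Inspect actograms, and require rhythmic controls and enough running to score.

The design then separates three explanations. If only running fails, suspect that output. If both channels fail only in disc cages, suspect disc access. If temperature fails in both groups, suspect time in darkness.

Enter the fraction rhythmic with its channel and window. Evidence is limited and inconsistent across labs, so use these comparisons to verify the pattern locally.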